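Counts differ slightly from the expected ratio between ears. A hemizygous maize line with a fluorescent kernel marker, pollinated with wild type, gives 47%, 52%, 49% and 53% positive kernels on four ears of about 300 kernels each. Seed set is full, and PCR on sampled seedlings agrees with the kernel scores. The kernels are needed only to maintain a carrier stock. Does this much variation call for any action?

No action is needed. A hemizygous plant crossed with wild type should give 50% positive kernels, and with 300 kernels per ear the standard deviation from sampling alone is about 2.9 percentage points. Roughly 95% of ears should therefore fall between 44% and 56%. Yours are all comfortably inside that range and average almost exactly 50%. Full seed set and the matching PCR results also support normal transmission and reliable scoring.

To maintain the stock:

- Keep clearly fluorescent kernels from all four ears, labelled by ear and generation. They will all be hemizygous, and about 600 is ample.
- Dry them well and store them cool in a sealed container, holding some back in case a planting fails.
- Cross carriers to the same wild-type line next time, again using them as the female, and select by fluorescence. An occasional PCR spot check is enough.

About one ear in twenty will land outside that range by chance, so it would take a large departure or a repeated skew in the same direction to merit a closer look.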